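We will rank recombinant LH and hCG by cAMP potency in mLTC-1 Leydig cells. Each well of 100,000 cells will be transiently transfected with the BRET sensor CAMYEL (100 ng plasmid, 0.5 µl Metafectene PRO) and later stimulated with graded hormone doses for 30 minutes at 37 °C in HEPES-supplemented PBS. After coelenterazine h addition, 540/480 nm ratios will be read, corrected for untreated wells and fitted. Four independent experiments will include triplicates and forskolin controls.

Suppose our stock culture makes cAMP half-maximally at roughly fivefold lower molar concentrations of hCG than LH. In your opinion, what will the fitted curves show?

The comparison depends on whether sensor-bearing cells preserve the relative potencies seen in the stock culture. Lipid transfection can stress cells, and CAMYEL binds some of the cAMP that it reports, so response size or absolute sensitivity could change. However, both hormones act through the same endogenous receptor in identically transfected cells, and no extra receptor is introduced. Erasing the difference would require a roughly fivefold selective shift for one hormone. Modest stress or cAMP buffering should affect both similarly, making this unlikely.

The sensor also has a finite range. If it saturated well before cAMP production peaked, both fitted EC50 values would move to lower doses. For similarly shaped curves with similar maxima, that shift would largely cancel in the ratio. The absence of a phosphodiesterase inhibitor limits accumulation, and a forskolin response above the hormone plateaus would confirm that the sensor has headroom.

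The fits should therefore show two sigmoidal curves, with hCG to the left of LH and an EC50 roughly fivefold lower, or about 0.7 log units on a molar axis. Because cAMP binding reduces energy transfer in CAMYEL, the raw 540/480 ratio will fall with increasing dose, and the curves will rise only if the change is plotted with its sign reversed. Absolute EC50 values may differ somewhat from those in the stock culture, but hCG should rank as the more potent hormone.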